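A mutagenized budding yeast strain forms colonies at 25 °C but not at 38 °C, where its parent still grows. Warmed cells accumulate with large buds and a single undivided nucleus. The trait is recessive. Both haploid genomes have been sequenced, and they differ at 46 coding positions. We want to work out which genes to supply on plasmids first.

Retain stops, frameshifts and splice variants along with missense changes and in-frame indels, and rank the genes by their connection to nuclear division.

To derive this, let A(T) be the activity a gene supplies at temperature T, and R(T) the activity growth requires. The mutant satisfies A(25) ≥ R(25) and A(38) < R(38). The inequality can reverse because A falls, as with a heat-labile protein, or because R rises.

Now set A = 0. Both conditions still hold whenever R(25) = 0 and R(38) > 0. A complete null is therefore a valid solution, and filtering for missense changes silently excludes it.

An essentiality score reports R only at the temperature tested, usually 30 °C for yeast and 37 °C for mammalian cells. It cannot rule out a requirement in warmer conditions.

Under either solution, the process that fails should reflect the gene's job. Begin with spindle, chromosome segregation and related genes from both classes. Look for rescue by the wild-type copy alone, then delete the gene in the parent at 25 °C. A viable, heat-sensitive deletion that re-expression rescues shows that R rises.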